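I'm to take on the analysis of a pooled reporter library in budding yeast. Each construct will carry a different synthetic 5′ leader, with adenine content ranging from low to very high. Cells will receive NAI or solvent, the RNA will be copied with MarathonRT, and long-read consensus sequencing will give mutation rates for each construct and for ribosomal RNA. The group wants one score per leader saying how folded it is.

My first thought is mean reactivity, but these leaders differ in composition by design. If one base responds weakly, my score will partly count that base. I'd normally trust adenine to respond well. Still, it rises least in Arabidopsis seedling mRNA probed with NAI and read with TGIRT-III. The evidence there is thin, and I can't assume it applies to yeast or to this enzyme.

So I need the rates before the pipeline normalizes them. I'll keep well-covered positions and draw cumulative curves for each base, with and without NAI. If adenine moves as far as the others, the ordinary mean will do.

If it doesn't, I'll compare bases at ribosomal positions known to be open and unpaired. Poor adenine signal there would point to the assay. Good signal would suggest real pairing or protein binding on the leaders, which I wouldn't want to correct away.

Either way, a lag means I'll also score every leader without adenines. I'll label a leader confidently folded when both scores agree.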